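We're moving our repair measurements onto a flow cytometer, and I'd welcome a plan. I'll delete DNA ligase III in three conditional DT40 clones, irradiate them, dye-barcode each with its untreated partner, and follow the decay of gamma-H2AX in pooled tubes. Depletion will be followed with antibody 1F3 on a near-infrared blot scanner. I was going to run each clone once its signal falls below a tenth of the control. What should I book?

Book days 3 to 3.5 after induction, and qualify each clone by extract ligation activity. In conditional DT40 cells, activity collapses by days 2 to 3 while the 1F3 band is only starting to weaken. A better scanner measures that lingering protein more precisely, but your threshold still risks delaying you until apoptosis, which begins around day 4 and generates gamma-H2AX itself.

Add 4-hydroxytamoxifen, retain the untreated partners, and monitor apoptosis. For each extract, take at least 30 million cells through three freeze-thaw cycles in three packed-cell volumes of hypotonic buffer. Raise KCl to 500 mM and hold at 4°C for 30 minutes. Centrifuge at 14,000 rpm for 40 minutes, dialyze the supernatant overnight against buffer containing 400 mM KCl and 10% glycerol, and clarify it.

Assemble 20 µl reactions containing 0.5–2 µg extract, 50 ng SalI-cut pSP65, 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT. After an hour at 25°C, treat with SDS, EDTA and protease for 30 minutes at 37°C. Resolve on 0.7% agarose and stain for DNA. A depleted extract should remain inactive at 5 µg and regain joining with 5 ng purified LIG3β.

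This mainly reports extracted LIG3, so it neither proves complete loss inside cells nor predicts their repair, which other ligases support. Back up your eventual conclusion in LIG3-null cells rescued with another mitochondrially targeted ligase, remembering that the rescue may alter repair.

Findings vary among labs, so scan and assay the same day 0, 2 and 3 extracts against a day 0 dilution series. Matching declines would justify using the scanner, and continued joining would mean checking excision and assay specificity. Expect restorable activity loss well ahead of the band. Irradiate and fix on days 3 to 3.5, and analyze the clones showing that loss, however bright their bands.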